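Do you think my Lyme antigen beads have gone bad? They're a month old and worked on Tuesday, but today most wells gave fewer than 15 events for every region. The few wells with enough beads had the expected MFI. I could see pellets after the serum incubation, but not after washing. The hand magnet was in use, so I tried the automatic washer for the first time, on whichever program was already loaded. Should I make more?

No, don't make more. The washer almost certainly sucked your beads out: the pellets vanished during washing, and the normal MFI in wells that kept their beads says the antigen is fine.

These are the likely reasons, in order:

1. The washer has no magnet fitted, or your plate doesn't sit close to it. It may be set up for ELISAs, so check for a magnetic carrier that suits your plate type.
2. The program aspirates before the beads collect. Allow 60 to 90 seconds on the magnet before every aspiration, including the first, with no shaking during that time.
3. The pins go too low, too fast or too near the pellet. Turn off crosswise aspiration and bottom washing, slow the aspiration, and raise the pins to leave roughly 20 to 30 µL.

Ask whoever looks after the washer whether it already has a magnetic bead program. Then, before risking more serum, put your usual number of beads in buffer into a few wells on each of two plates. Wash one on the corrected program and the other on the hand magnet, add beads to a few fresh wells as an unwashed comparison, shake and read. You want at least 50 events per region, with similar recovery from both methods. If even the unwashed wells count poorly, vortex and sonicate the stock, check your dilution, and clean the reader's probe and check its height.

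Rerun today's samples with beads from the same batch, since medians from fewer than 15 events aren't dependable. Use the hand magnet until the washer passes, then save the working program under an obvious name.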